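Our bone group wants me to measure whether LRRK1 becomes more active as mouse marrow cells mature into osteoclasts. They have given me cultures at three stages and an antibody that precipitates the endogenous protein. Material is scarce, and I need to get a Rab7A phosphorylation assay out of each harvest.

I cannot afford to lose activity at lysis. Standard 1% Triton X-100 gives normal LRRK1 recovery but a sluggish enzyme, so I will use 0.3% CHAPS and Triton-free washes. Digitonin at 1% also preserves activity but costs more. Support comes only from limited work on overexpressed protein, so I will first try CHAPS and Triton on spare cultures, judging activity per unit of LRRK1 against recombinant kinase. Companion lysate blots can all stay in Triton, which extracts roughly twice as much Rab7A as either milder detergent.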